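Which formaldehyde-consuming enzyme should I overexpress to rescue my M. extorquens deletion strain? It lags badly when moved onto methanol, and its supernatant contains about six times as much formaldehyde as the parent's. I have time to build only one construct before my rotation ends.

Check that there is an internal excess to remove before you clone. A strain that leaks carbon can give that supernatant while remaining healthy and normal inside. Inoculate both strains near OD600 0.2, collect pellets every two to three hours, bead-beat them and assay with Purpald. Divide the formaldehyde recovered by total cell volume, and count colonies in parallel. If the internal pool exceeds the parent's while viability drops, extra detoxification is worth trying. If both are normal, measure external formate and investigate metabolite loss first.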